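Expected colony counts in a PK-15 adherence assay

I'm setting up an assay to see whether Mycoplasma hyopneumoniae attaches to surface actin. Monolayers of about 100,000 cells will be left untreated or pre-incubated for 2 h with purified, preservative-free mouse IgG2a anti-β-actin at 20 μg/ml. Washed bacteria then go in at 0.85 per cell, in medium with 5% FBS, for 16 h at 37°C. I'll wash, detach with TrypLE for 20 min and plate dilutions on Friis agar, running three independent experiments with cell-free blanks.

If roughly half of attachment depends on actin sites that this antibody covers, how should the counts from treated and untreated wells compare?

Each well receives about 85,000 bacteria, and the colonies represent viable organisms that remain with the monolayer after washing. If half of attachment requires actin sites and the antibody covers them, the actin-independent half remains. At 20 μg/ml, IgG is roughly 130 nM, a large excess over the likely number of exposed sites. With no washout described before infection, it stays available to cover actin that appears during the incubation.

The step most worth considering is the 16 h incubation, because the final count reflects growth and survival as well as attachment. To erase the difference, bacteria in treated wells would have to gain a full doubling on the others, or the untreated monolayers would have to run out of room. Neither is likely. M. hyopneumoniae grows slowly, both groups share the same medium, and an inoculum below one bacterium per cell is far from saturating the surface. The antibody is purified and preservative-free, so it brings no azide or antiserum complement to alter viability. Growth, death and any losses during the TrypLE step should therefore scale both counts by about the same factor and preserve their ratio.

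Absolute recovery cannot be predicted from the design. As an illustration, if untreated wells yield 8,000 CFU after subtracting the cell-free blank, treated wells should yield about 4,000. Plating one hundredth of each sample would then give about 80 and 40 colonies. Calculate the treated-to-untreated ratio within each of your three experiments, since overall recovery will vary between days, and expect some scatter around 0.5.

**The antibody-treated wells should give roughly half as many colonies as the untreated wells, a drop of about 0.3 log10.**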